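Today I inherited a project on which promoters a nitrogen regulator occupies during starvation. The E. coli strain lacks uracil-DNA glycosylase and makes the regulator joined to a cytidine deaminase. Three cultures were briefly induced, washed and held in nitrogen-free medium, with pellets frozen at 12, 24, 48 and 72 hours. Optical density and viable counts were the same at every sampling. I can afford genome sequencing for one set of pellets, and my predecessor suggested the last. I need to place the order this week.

My instinct is also to take the longest exposure. When would that be wrong? In cultures that keep dividing, editing can top out around the first day and then slide, most likely because cells with fewer harmful edits take over. For those I would have to locate the peak before choosing.

These cells had no nitrogen to grow on, and both density and viability stayed flat. No subpopulation was overtaking another. The factor by which a growth deficit changes the odds of being edited, 2^(−sg), equals one when the number of generations g is zero. With the glycosylase gone, uracils should largely persist. Editing may have slowed during starvation, but that would only flatten the curve.

So I will submit the three 72-hour pellets at roughly 100-fold coverage. I will request a uracil-tolerant library polymerase, since replication has not converted these edits to thymine. Then I will keep the shared variants, subtract those in matched parent, empty-vector and deaminase-only controls, and check new promoters by gel shift.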